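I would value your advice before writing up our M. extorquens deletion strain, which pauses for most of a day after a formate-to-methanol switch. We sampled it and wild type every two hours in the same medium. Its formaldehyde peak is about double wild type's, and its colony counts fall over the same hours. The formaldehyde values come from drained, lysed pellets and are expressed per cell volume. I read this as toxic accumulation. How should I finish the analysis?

Go ahead with that interpretation. I would hesitate if the numbers came from spent medium, since a strain that loses metabolites easily can enrich its surroundings without any excess inside. Yours come from the cells themselves, and the excess coincides with a loss of viability. That is the pattern expected from toxicity.

First, plot formaldehyde, colony counts and optical density on a shared time axis for both strains. Show the complete wild-type curve, because a temporary rise is normal after this switch.

Next, summarize peak height and the change in log colony count for each independent culture. Compare strains using those biological replicates, and report the differences with confidence intervals. Use your own wild type as the reference, as there is no established universal toxic threshold. State how you estimated cell volume and whether the medium contained lanthanides.

Finally, write that the lag is associated with intracellular formaldehyde accumulation and reduced viability, consistent with toxicity. The evidence is correlative, so keep that wording. A simultaneous pause in methanol consumption would strengthen it, if you have those records.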